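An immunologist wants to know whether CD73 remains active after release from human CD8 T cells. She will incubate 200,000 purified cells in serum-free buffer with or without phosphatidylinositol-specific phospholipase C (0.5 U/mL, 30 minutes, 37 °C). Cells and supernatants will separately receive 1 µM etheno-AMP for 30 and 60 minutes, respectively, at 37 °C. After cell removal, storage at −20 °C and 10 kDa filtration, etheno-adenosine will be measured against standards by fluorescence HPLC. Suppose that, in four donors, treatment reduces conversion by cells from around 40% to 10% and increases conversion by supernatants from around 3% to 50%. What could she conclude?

I start from what the enzyme treatment should do. CD73 is GPI-anchored, so phospholipase C should move it from cells into the buffer, and activity does fall in one fraction as it rises in the other.

Could something else be making etheno-adenosine? Spontaneous breakdown would have to account for nearly half the substrate, yet untreated supernatants show only 3% conversion after the same incubation, freezing and filtration. That caps handling losses and background enzyme release together. Alkaline phosphatase is a fairer candidate because it is also GPI-anchored, but it would need to rival CD73, and purified human CD8 T cells carry little of it. The buffer contains no serum enzymes, and 1 µM substrate suits a high-affinity nucleotidase such as CD73. A contaminant in the phospholipase could raise supernatant activity, but would not explain the loss from cells. I would expect these contributions to be small.

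I also wonder whether 50% against 40% could be misread as activation on release, since the supernatants had twice as long. Assuming roughly first-order kinetics and equivalent cell input and volumes, the cellular rate constant falls from about 0.017 to 0.0035 per minute, a loss of about 0.014. The supernatant rate rises from about 0.0005 to 0.012 per minute, a gain of about 0.011. Roughly 80% of the lost activity therefore reappears in solution, which fits simple transfer well.

I think she can conclude that phospholipase C releases most of the cells' surface AMPase activity, almost certainly CD73, and that the enzyme remains active in soluble form. A CD73 inhibitor such as AMPCP and a phospholipase-only blank would formally confirm the attribution, and I would expect them to agree. The data do not show that release increases activity per molecule, or how much CD73 these cells shed naturally.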